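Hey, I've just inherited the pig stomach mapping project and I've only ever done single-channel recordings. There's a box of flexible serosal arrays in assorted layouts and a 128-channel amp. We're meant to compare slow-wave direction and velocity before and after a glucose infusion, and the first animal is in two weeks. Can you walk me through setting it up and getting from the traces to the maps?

Pick a regular two-dimensional array with about 4 to 5 mm spacing or finer, since direction needs a grid, and use it for every pig. This week, verify the channel map by touching each contact with a saline wick, because a scrambled map produces convincing nonsense. Check that the amplifier passes slow signals (DC or a high-pass near 0.01 Hz), and sample at around 500 Hz.

In the fasted, anesthetized pig, lay the array on the corpus near the greater curvature under warm, moist gauze, with the reference and ground on the body wall or hind leg. Photograph its orientation, cover the incision and allow 15 minutes to settle. Expect roughly three to four waves per minute, traveling toward the pylorus at around 5 to 10 mm/s.

Record 20 minutes of baseline and about an hour after starting glucose without moving the array. Measure blood glucose every ten minutes, keep temperature and anesthesia steady, and include control infusions if possible. Note the ventilator rate so you can recognize its artifact.

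For maps, downsample to about 30 Hz, remove drift and mark each wave's steepest downstroke. Group the marks into waves, plot isochrones, and fit local planes to the activation times. The gradient points along propagation, and speed is the reciprocal of its magnitude. The Auckland GEMS package does this, and I'd rehearse on your predecessor's recordings. Compare before and after with each pig as one replicate.

If glucose makes the fronts irregular on a scale finer than your grid, they could read too fast while still looking smooth. Reanalyze both periods using every second row and column. If the glucose effect shifts, check it with a denser array. A stable result can't exclude finer structure, so report speeds as apparent at your spacing.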